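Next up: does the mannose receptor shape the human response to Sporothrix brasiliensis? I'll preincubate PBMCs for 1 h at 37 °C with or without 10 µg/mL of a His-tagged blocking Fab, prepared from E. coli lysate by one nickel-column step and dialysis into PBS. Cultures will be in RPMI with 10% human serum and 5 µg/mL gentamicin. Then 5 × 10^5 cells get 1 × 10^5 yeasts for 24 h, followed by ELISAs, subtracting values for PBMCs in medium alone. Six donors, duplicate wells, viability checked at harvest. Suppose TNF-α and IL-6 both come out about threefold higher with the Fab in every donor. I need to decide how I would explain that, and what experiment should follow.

A threefold rise would suggest that the mannose receptor normally restrains these cytokines. But the Fab came from E. coli lysate, and neither one nickel step nor dialysis reliably removes lipopolysaccharide (LPS), which co-purifies with proteins and forms aggregates too large to dialyse out.

Would there be enough to matter? Monocytes respond to roughly 10–100 pg/mL LPS, especially with serum supplying LPS-binding protein. At 10 µg/mL Fab, contamination of just 0.001% by mass gives 100 pg/mL, and a preparation like this could easily carry far more. LPS raises both TNF-α and IL-6, and only the Fab wells would receive it. Subtracting medium-only values leaves that contribution in place. Gentamicin does not neutralise it, viability can remain normal, and all six donors would be expected to respond.

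I should measure endotoxin, then remove it and retest, or obtain an endotoxin-free blocker. The repeat needs medium, blocking Fab and an equally clean irrelevant Fab, each with and without yeasts. Subtracting a Fab-only value from the present preparation would not be enough, because LPS and fungal signals can synergise.

The rise could well be entirely due to endotoxin, so I cannot attribute it to the mannose receptor. I would accept a restraining role only if clean blocking Fab still raises the yeast response above the control Fab while inducing nothing by itself.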